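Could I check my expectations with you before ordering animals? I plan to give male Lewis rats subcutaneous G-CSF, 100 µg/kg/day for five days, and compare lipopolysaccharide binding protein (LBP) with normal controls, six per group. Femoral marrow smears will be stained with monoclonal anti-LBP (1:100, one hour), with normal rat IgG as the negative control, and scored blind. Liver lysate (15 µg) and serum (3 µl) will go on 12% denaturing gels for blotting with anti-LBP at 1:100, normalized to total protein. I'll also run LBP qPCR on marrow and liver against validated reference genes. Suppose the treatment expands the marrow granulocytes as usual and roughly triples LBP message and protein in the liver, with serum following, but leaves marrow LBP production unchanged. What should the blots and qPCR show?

The specificity question I'd consider is BPI, a similarly sized relative of LBP stored in the granulocytes you are expanding. However, the proteins share only about 45% of their sequence, so a monoclonal would need to recognize a conserved epitope, and LBP-specific primers should distinguish the transcripts easily. To mimic your increase, BPI would also have to contribute twice the baseline LBP signal. That is unlikely in hepatocyte-dominated lysate or serum, and could not explain increased liver LBP message. The smears are more exposed to cross-reaction, and can also pick up circulating LBP, so staining there wouldn't establish local production.

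Your 3 µl of serum also carries roughly 100 µg of albumin, which runs just above LBP and may distort its band. This could blur the fold change but is unlikely to hide a tripling, and you can dilute if lanes look overloaded.

I'd expect a band near 60 kDa that is about threefold stronger in treated liver and clearly stronger in treated serum, provided exposures are unsaturated. Liver qPCR should show about threefold more message, or roughly 1.6 cycles lower normalized Ct. Marrow message should stay near control levels despite the extra granulocytes. Your expectations are sound.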